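A ball of lab-grown retina, given a morpholino to make its cells skip an RNA segment, may barely respond after two days. Flat cultures peak within days, but here the effect builds for weeks, possibly because entry and RNA replacement are slow. An early harvest condemns a useful reagent.

Likewise, some rats offered nicotine favour the drug lever only after initial training, when doses take more work, perhaps because random pressing sufficed before. Early selection labels them non-learners. Both tests end while capable subjects are still on their way.

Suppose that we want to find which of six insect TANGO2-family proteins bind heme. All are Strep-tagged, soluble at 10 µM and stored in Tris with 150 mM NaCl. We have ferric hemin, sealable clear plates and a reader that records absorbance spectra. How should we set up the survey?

Look for untried subjects being sorted by a common deadline, which tends to select for speed as well as ability.

| Part | Retina | Rats | Survey |
|---|---|---|---|
| Subject | Mature tissue | Late learner | Untested protein |
| Tempting deadline | A few days | End of initial training | One hour |
| False verdict | Useless reagent | Never learns | Cannot bind |

A single early read could therefore undercount binders. The resemblance is one of logic, and whether these proteins lag needs checking.

What to know: a bacterial member of the family can require more than four hours with ferric hemin before its Soret absorbance peak appears. With dithiothreitol, the peak is quicker and bigger, which neither analogy would predict.

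What to do: give each protein wells with 10 µM hemin, with and without 5 mM fresh dithiothreitol. Include hemin-only and protein-only wells for both conditions. Keep the sealed plate dark at 20 °C and read hourly for six hours. Look for control-subtracted growth near 412 nm before listing nonbinders or choosing proteins to titrate.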